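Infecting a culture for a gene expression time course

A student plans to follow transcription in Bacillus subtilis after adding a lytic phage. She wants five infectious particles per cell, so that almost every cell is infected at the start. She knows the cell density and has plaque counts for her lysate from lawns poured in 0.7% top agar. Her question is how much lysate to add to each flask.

First retiter the lysate in 0.3% ordinary agar, and establish that a still softer layer gives no higher count. The dose depends directly on this number. Overlays of 0.5–0.75% can understate it severalfold, and if her titer were threefold low, an intended five phages per cell would really be fifteen.

Purer gel is no shortcut. Agarose at a matching low concentration can lower the count and shrink plaques to half their diameter or less, probably because its stronger network impedes the phage.

To find the working titer, prepare broth with 2, 3 and 5 g of bacteriological agar per liter, for pouring over 1.5% bases. For a jumbo phage, with a genome above 200 kb, add an agarose overlay of about 0.15%. Plate a shared dilution series in duplicate in each, and perform three independent trials with the same lawn density, overlay volume and incubation. Allow 30 minutes of level setting at around 20 °C, and more for the softest plates. Any that might slip should be incubated with their lids uppermost.

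Next, measure isolated plaques from photographs that include a ruler, and calculate:

T = plaques / (milliliters plated × dilution)

Plot log T against agar concentration and locate the flat region. Within it, select the softest layer that sets consistently without plaques merging. Ordinarily 0.3% serves, while 0.2% with sparser plating is useful when size matters most. Using T from that layer gives the dose:

Lysate volume in mL = 5 × total cells in the flask / T

Retain this recipe for every lysate in the project, since doses based on different overlays are not directly comparable. Do not simply multiply the old titer by a guessed correction, because the evidence is too limited to supply one for her phage. Even the plateau may miss some infectious particles, so report the overlay alongside the dose.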